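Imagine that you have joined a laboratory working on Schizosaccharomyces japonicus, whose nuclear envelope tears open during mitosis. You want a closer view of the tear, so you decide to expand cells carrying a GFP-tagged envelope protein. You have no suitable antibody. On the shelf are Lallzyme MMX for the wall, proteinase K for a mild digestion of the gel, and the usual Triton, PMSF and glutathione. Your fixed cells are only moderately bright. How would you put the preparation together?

Think of proteolysis as a budget with two contributors. Proteinase K is the obvious one. The other is Lallzyme, a crude winemaking preparation with a little protease in it. You might reach for PMSF to spare your GFP, but in the related S. pombe, that leaves cells stunted or lopsided in the gel when proteinase K is minimal. The likely reason is that the total no longer suffices to let the proteins move apart.

Begin, then, with uninhibited Lallzyme on fixed cells that have never seen detergent. Unpermeabilized cells should lose little fluorescence at this stage. Anchor overnight in 0.1 mg/ml Acryloyl-X, and set the gel with 0.05% fresh glutathione, which limits radical damage. Follow with half an hour at 37°C in proteinase K at 3 U/ml of measured activity, and transfer to water.

Remember that we are borrowing an inferred mechanism from another species, so these doses are starting points. Try several proteinase K concentrations, include a PMSF control, and keep the mildest treatment that enlarges both cell width and interphase nuclei evenly, about five times.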